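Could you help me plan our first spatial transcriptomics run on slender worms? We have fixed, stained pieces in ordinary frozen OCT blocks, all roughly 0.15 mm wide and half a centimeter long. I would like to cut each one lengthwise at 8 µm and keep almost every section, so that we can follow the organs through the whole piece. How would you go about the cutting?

Make the cutting plane first, then put the worm on it. Pieces can freeze tilted, and about 1.7° would cost you every full-length section, even with the block face aligned.

1. Section blank OCT on the chuck until flat. Lock the angle and mark the rotation.
2. Keeping the worm cold, remove its old OCT and rest its entire length on that surface.
3. Add chilled OCT and freeze at once.
4. Retract, reseat at the mark, equilibrate and collect from the first tissue.

Support for RNA preservation is limited, so compare re-embedded and untouched spares beforehand.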